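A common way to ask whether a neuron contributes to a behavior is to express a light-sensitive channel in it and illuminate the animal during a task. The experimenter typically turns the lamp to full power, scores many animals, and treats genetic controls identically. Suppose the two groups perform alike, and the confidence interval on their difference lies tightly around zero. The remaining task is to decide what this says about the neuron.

Behavioral effects of optogenetics need not grow with light dose. A phenotype present in dim light can vanish in bright light, and activation effects can reverse. A precise null at full power is therefore inconclusive, and more animals at that setting cannot resolve it.

Repeat the experiment at lower doses, each with its own genetic controls. A useful series is 1, 5, 20 and 100 percent of maximum. Measure irradiance at the animal, hold pulse timing constant, and illuminate only the event of interest. At each dose, subtract the control mean from the experimental mean and attach a confidence interval, correcting for multiple comparisons. Test the genotype-by-dose interaction before claiming that doses differ. Check locomotion, extend the series if only an end dose works, replicate any effect in fresh animals, and report every dose.

Reserve "not required" for negligible effects throughout the series with verified inhibition. Evidence for disappearing phenotypes is limited, and bright light works well for some neurons, so each driver and opsin needs its own series.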